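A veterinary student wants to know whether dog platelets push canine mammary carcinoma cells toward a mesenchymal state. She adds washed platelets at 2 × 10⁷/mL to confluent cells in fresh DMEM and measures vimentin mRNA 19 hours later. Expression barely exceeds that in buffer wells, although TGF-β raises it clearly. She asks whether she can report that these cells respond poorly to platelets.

**1. Why is that conclusion premature?**

DMEM contains about 1.8 mM calcium, which can blunt induction, probably by letting washed platelets activate before they reach the cells. Her TGF-β control cannot reveal this. She should also check baseline vimentin, because a high starting level limits fold change.

**2. What should she do next?**

She should add the calcium chelator EGTA immediately before the platelets, testing 0, 1, 1.5, 2, 2.5 and 3.5 mM. Each dose needs wells with buffer, platelets or 20 ng/mL TGF-β. In a final 500 µL, 10 µL of 100 mM stock gives 2 mM. After 18–20 hours, she should rinse away the platelets and measure vimentin again. The best dose gives the highest platelet-induced expression without altering baseline, attachment or the TGF-β response.

**3. Could she simply use a generous dose?**

No. The useful window lies near the medium's calcium concentration, and exceeding about 3 mM can almost erase induction. Support for 2 mM is thin, so her own titration must establish whether it helps with dog cells.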